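When an analysis excludes a real process, its effects are credited to something that the analysis does allow. High-speed atomic force microscopy offers an example. A molecule shifts between successive scan lines, giving it a jagged outline. Software that compares the image with stationary templates explains those edges through tilt and conformation, and so reports structural variety that is not there. An assumption about motion has become a finding about shape.

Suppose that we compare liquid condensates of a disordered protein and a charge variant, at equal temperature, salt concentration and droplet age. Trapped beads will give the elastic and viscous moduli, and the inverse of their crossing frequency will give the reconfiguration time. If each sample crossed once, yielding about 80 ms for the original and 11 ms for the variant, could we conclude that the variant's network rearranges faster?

This reading excludes every relaxation but one, so any other will be credited to the network. The single Maxwell mode is the stationary template, fast conformational motion is the movement between lines, and the apparent speed-up may be the false shape.

Calculation shows how large the error can be. Give the original protein modes at 10 and 100 ms, with a fast viscosity one tenth of the slow. Its crossover time is about 80 ms. Give the variant modes at 10 and 200 ms with equal viscosities, and its crossover time is 11 ms, although its network is twice as slow.

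The conclusion therefore does not follow. Above a viscosity ratio of roughly one quarter, even a clean crossing lies nearer the fast mode. Fit both moduli of each sample simultaneously to two Maxwell components, and test whether the second is needed. Claim faster rearrangement only if the variant's slow time is shorter by more than the uncertainty across replicates.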